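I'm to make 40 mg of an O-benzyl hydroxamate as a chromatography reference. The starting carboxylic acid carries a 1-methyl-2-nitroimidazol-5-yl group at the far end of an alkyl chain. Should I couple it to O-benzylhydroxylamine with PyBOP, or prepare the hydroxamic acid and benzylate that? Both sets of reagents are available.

That ring in an alkoxyamine coupling makes me pause, because a standard route is only as dependable as the particular intermediate it passes through. The hydroxylamine bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group decomposes, and nobody knows why. To attach that group, I'd alkylate a protected hydroxamic acid with its chloride, using sodium hydride in cold DMF.

Drawing out the partners settles it, though. My nitroimidazole is on the acid, so the unstable hydroxylamine never appears at any stage. My alkoxyamine is the ordinary benzyl one, which couples well. Going through the hydroxamic acid would only add a step and a question about where the benzyl went. I'll couple with PyBOP and triethylamine in THF.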